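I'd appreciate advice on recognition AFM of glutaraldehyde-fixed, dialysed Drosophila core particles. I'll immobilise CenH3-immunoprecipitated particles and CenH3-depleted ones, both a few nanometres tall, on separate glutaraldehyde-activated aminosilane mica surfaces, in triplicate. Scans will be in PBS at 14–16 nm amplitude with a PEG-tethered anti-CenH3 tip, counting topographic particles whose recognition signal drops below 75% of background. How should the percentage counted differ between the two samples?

Recognition imaging was worked out on isolated proteins lying on flat supports, and it has since been extended to chromatin. It relies on firmly anchored targets, exposed epitopes, and features low enough that topography does not leak into the recognition signal. Your particles are covalently attached and only a few nanometres tall, so they resemble that material well. An amplitude of 14–16 nm is also reasonable for the combined reach of a typical PEG tether and antibody.

The property I would question most is epitope access. Glutaraldehyde reacts with lysines, which are plentiful in histones, and some particles will land with the epitope against the mica. Any immunoprecipitating antibody still attached could mask it too. To erase the difference, however, these effects would have to hide nearly every epitope. Histone tails are flexible and exposed, and lightly fixed chromatin generally remains recognisable by antibodies, so partial loss is much more likely. That would lower the positive count without removing the contrast.

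The other risk is that adhesion or topographic crosstalk pushes particles below your threshold without specific binding. This would have to produce a drop of more than 25% on a large share of particles, which is unlikely for such low features at a properly tuned amplitude. Both samples have similar heights and the same surface chemistry, so the depleted sample measures that background. Scanning both with the same tip, then blocking with the epitope peptide, would confirm specificity.

You should count a markedly higher percentage in the CenH3-immunoprecipitated sample. As a rough estimate, expect tens of percent there, perhaps around half, against a few percent in the depleted sample from residual CenH3 and nonspecific events. Because some epitopes will be missed, the enriched figure will probably understate the fraction that actually contains CenH3.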